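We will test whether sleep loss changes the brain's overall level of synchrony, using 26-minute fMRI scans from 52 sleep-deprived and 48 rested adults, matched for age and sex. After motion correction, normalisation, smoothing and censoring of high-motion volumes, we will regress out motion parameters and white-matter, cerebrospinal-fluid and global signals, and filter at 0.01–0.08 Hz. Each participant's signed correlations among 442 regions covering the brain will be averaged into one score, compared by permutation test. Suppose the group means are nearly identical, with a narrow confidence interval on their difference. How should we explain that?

Let's start with what the score measures. The average signed correlation among regions is essentially a measure of how much they share one common fluctuation. That fluctuation is the global signal, which we have regressed out of every participant.

We can write down the consequence. After regression, the residual time series sum to approximately zero across the brain at every time point. The variance of that sum is therefore about zero, so the positive variances must be balanced by negative covariances. For 442 regions of equal size and variance, the mean correlation would be −1/441, or about −0.002. Unequal sizes, unequal variances and imperfect coverage loosen this a little, but the score stays close to zero. Applying the same filter to all regions doesn't restore what was removed.

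We might hope this cancels because both groups get identical processing. However, the regression is fitted to each person and removes however much shared signal that person has. If rested people started at a mean correlation of 0.15 and deprived people at 0.30, both would finish near zero. Differences between individuals collapse too, which narrows the confidence interval. Matching and permutation testing can't recover the lost information.

Could the groups truly be alike? They could, but we'd see this result either way, and drowsiness tends to increase global fluctuations, so a real difference is quite plausible.

We should therefore explain the near-identical means as a product of global signal regression, and draw no conclusion about overall synchrony. To answer the question, we should reprocess without that regression, keeping motion correction, censoring and carefully eroded white-matter and cerebrospinal-fluid masks, then compare mean correlation and global signal amplitude. Because breathing and motion also produce global fluctuations and can change with sleep loss, we should model them, using respiratory and cardiac recordings where available, before calling any difference neural.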